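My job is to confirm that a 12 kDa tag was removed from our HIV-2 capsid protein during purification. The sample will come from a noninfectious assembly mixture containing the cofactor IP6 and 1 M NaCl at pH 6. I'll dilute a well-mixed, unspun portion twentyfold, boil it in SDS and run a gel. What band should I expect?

The molar salt catches my eye, because a component that plentiful can suppress what it was added to encourage. This protein may not assemble in NaCl, even at 3 M with IP6, while 1 M glutamate can work in minutes. Experience varies, so anyone wanting particles should compare the two, at pH 7.0 for cones and tubes, since acid favours spheres.

But poor assembly could mislead me only if my readout depended on particles. I'm separating nothing, and SDS reduces shells and free protein to the same chains. I'll run the gel unchanged, expecting about 26 kDa if the tag is gone and 38 kDa if it remains.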